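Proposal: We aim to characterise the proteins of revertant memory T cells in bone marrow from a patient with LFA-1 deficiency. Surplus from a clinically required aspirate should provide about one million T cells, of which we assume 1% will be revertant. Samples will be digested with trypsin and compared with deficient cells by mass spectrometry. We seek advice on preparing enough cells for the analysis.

Review: The burden of marrow sampling would normally trouble a reviewer, but this aspirate is being taken anyway.

The open step involves a scarce subset and an assay that rewards abundance, which invites growing the sample. Culture, though, increases only those cells still able to cycle, and neither a functional gene nor long residence in tissue guarantees that ability.

You will begin with roughly 10,000 revertants. If they cannot divide, expansion will bury them among deficient cells and consume an aspirate that is hard to replace.

Circulating revertant memory cells in LFA-1 deficiency can fail to proliferate with CD3/CD28 or phytohemagglutinin, possibly because they are terminally differentiated, while deficient cells expand until the line appears wholly negative. The evidence is sparse and marrow cells may differ, but even a purified population should not be assumed to grow.

I recommend a low-input method designed for a few thousand cells. Sort revertants and matching deficient memory cells from uncultured marrow, and lyse them immediately. If cells can be spared, test division by dye dilution and counts in each population, and consider expansion only if the revertants themselves increase.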